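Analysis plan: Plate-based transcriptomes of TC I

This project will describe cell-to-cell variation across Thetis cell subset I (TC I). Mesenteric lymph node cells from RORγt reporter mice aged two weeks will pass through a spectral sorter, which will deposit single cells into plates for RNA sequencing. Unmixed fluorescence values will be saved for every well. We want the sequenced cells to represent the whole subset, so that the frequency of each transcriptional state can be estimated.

Any live, single CD45+ cell that is lineage-negative, CXCR6−, MHCII-high and NCAM1+ will be eligible for deposition. Reporter intensity will serve only as an annotation. RORγt is scarce in TC I, and sorting on it would exclude around half the subset before sequencing began. A RORγt fate label would miss most of that same group. State frequencies will be calculated across reporter-positive and reporter-negative wells together. The expected split rests on limited evidence and may differ on this instrument, so we will measure it and verify the negative wells' identity from their transcriptomes.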